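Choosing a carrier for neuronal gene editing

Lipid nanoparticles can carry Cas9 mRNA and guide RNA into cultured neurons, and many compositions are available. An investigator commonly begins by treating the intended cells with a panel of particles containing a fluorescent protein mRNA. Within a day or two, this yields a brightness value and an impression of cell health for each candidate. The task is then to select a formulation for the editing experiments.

Selection requires a second experiment with the editing cargo, because a particle's performance depends on its contents. Fluorescence needs only one short transcript, while editing needs a long transcript and a guide in the same cell. A severalfold brighter formulation can therefore edit substantially less, though the frequency of such reversals is unknown.

Retain the dimmer candidates and load each with Cas9 mRNA and an identical modified guide. Treat at least three wells at each of two doses, sequence about two weeks later, and compare mean indel fractions and viability at matched dose.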